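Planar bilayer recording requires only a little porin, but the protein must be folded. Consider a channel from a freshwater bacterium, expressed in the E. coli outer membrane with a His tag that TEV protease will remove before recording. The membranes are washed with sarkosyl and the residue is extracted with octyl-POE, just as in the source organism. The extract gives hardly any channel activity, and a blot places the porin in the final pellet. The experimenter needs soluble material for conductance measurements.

Most people would try other detergents on that pellet, then blame misfolding. However, sarkosyl pretreatment can itself make a recombinant porin resist extraction, even if the sequence works in its native host. Return to untreated total membranes. Extract portions with 5% Elugent or 1% SB3-14, each with and without prior sarkosyl, and blot equivalent amounts of all fractions. Test tag removal too, because SB3-14 can inactivate TEV protease. The evidence for this behaviour is narrow, so keep sarkosyl if recovery with it is good. Assess folding after purification.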